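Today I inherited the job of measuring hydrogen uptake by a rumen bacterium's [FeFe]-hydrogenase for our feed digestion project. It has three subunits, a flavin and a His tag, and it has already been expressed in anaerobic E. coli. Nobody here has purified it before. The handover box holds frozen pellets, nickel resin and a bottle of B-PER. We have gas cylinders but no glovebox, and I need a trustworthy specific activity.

Sealed detergent lysis tempts me, but it could leave clean protein with a tiny fraction of its activity. Nitrogen-saturated buffers and argon flushing should manage the oxygen. I will therefore sonicate in pulses below 10 °C, including 1 mM DTT and 2 mM FMN, since the additives may matter as much as the disruption. Then I will measure benzyl viologen reduction per milligram in extract and eluate.

Only one enzyme supports this choice, so I can check with a split pellet and matched additives. I will also compare buffers with and without fresh dithionite, resin permitting.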